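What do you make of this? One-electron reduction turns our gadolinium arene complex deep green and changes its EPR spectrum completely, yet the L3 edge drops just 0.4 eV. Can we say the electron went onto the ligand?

Not from that alone. Ligand reduction is plausible, but Gd(II) is typically 4f7 5d1, and adding a 5d electron shifts the L3 edge by only about an electronvolt or less. The familiar 7 to 8 eV shift requires adding a 4f electron. Either assignment could give the colour and transform the EPR.

I'd compare crystal structures before and after reduction, looking for longer arene C–C bonds or ring puckering. Then fit the magnetic susceptibility and EPR together: a ligand radical usually couples weakly to Gd, often antiferromagnetically, whereas a 5d electron couples strongly and ferromagnetically, giving S = 4. DFT checked against the UV-vis helps, especially without crystals, and may show substantial metal–arene mixing.

For now, you can say that the XANES supports an unchanged 4f7 core.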